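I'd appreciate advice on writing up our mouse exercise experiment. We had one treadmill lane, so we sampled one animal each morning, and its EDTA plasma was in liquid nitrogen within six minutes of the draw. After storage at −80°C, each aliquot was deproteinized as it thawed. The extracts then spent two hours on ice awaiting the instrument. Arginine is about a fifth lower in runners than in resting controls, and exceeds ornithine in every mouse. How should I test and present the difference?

You can treat this as an ordinary comparison of two independent groups. A two-hour wait threatens arginine measurements when mouse blood is still unseparated, because much of the arginine can become ornithine even in the cold. That warning rests on limited evidence and points to arginase, which is also present in thawed plasma.

Your plasma was frozen within minutes, and its proteins were removed on thawing. The only long wait therefore came after the enzyme was gone. Arginine exceeding ornithine is also the normal pattern, although the handling record is the stronger reassurance.

First, confirm that the run met its usual calibration and quality-control criteria. Next, plot arginine and ornithine for every animal. Estimate the difference between runners and controls with a 95% confidence interval, using Welch's test if the distributions are reasonable. If citrulline was measured, you can also present arginine/(ornithine + citrulline) for each mouse.

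Put the processing times in your methods, and report the values as circulating plasma concentrations. You have no reason to bleed more animals on account of the queue.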